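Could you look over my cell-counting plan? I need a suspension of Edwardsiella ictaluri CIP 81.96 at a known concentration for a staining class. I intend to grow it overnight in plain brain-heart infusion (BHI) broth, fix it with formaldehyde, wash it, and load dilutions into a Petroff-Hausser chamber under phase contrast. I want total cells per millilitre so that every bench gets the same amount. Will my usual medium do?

Yes, it will. The medium becomes a problem when you count this strain by its colonies, because plain BHI agar gives patches. That kind of count calls for agar with 100 U/mL bovine liver catalase. You will be looking directly at fixed cells, so nothing has to grow after you take the sample. Your only growth step is in plain BHI broth, which suits the strain well.

Resuspend the washed cells thoroughly, and choose a dilution at which you can easily distinguish individuals within each square. Load the clean chamber without flooding it and wait for the liquid to stop drifting. Count a few hundred cells across several squares, focusing through the full depth. Include cells touching the top and left lines, and leave out those touching the bottom and right. Repeat with a second filling.

Divide the mean cells per square by the volume above one square in millilitres, then multiply by the dilution factor. Grow the culture in your usual broth, and use that figure to portion out the class suspensions.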